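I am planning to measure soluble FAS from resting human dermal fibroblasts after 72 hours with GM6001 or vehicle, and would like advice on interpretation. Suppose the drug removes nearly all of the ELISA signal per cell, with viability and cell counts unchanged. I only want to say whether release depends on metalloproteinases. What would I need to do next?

You could write it up. Extra work is called for when inhibition is weak: in primary human vascular smooth muscle cells, GM6001 hardly lowers soluble FAS even though ADAM17 knockdown does lower it, so a small drug effect cannot exclude that enzyme. You are describing a strong block at a non-toxic dose, which is good evidence for your claim and requires no knockdown. Show the replicate values against vehicle, include the viability data, and conclude that release is metalloproteinase dependent, leaving the particular enzyme unnamed.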